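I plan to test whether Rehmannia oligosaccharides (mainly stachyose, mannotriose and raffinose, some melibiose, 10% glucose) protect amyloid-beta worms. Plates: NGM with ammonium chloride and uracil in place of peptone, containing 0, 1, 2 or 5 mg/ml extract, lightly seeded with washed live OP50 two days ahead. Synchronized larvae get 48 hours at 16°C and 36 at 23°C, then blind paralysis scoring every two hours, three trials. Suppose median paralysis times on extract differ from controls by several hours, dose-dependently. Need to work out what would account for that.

Let's imagine we get a clean dose response, call it protection, and turn out to be wrong. Blinding and the zero-extract plates would have looked fine, so what else changed with dose? We removed peptone, which normally feeds the lawn. Ammonium supplies nitrogen and uracil covers OP50's auxotrophy, but neither provides usable carbon for growth, and washing removes leftover broth. The extract is therefore essentially the bacteria's only carbon source.

Is that enough to matter? Even if OP50 leaves the larger oligosaccharides untouched, a 10 ml plate contains 1, 2 or 5 mg of glucose, plus melibiose. That supports roughly one to five billion cells, against perhaps ten to a hundred million in a light inoculum. With two days' head start, extract lawns could hold ten times more food or beyond, while control lawns barely grow and are then grazed for 84 hours.

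We would be comparing underfed, possibly arrested worms with progressively better-fed ones. Nutrition affects development, muscle amyloid-beta production and protein clearance, easily enough to shift paralysis by hours. Restriction usually delays paralysis, so extract could well look harmful, although severely starved controls scored as paralyzed could make it look protective.

Our likeliest explanation is thus a dose-dependent food supply, and we cannot credit the shift to direct action on the worms. We should repeat with equal, ample amounts of killed, metabolically inactive OP50, confirm matching stages at the temperature shift, and include glucose-matched controls. A delay that survives those changes would support protection by the oligosaccharides.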